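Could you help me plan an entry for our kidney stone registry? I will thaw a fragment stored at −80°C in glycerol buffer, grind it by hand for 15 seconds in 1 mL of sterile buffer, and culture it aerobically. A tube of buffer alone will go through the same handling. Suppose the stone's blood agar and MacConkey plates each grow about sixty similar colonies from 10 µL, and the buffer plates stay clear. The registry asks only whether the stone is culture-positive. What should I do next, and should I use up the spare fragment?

With those plates, you can enter the stone as positive and leave the spare fragment in the freezer.

Brief grinding causes trouble when nothing grows. Among frozen and thawed stones that culture positive after 15 seconds of beating with metal beads, about a quarter give no growth after 15 seconds of hand grinding. An empty plate would therefore have been a reason to beat the spare. In the case you describe, however, the ground fragment has grown organisms and the blank is clean. There is no missed positive to recover, and the registry asks for nothing more.

Finish the culture in the usual way.

1. Confirm that the labels on the plates match the stone, and that the blank met the same buffer, tools and handling. Its clear plates are your evidence against contamination during processing.

2. Let all the plates complete their incubation. A workable schedule is 48–72 hours at 37°C in 5% carbon dioxide. Read the blank again at the end, and trace the contamination before reporting if anything has appeared.

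3. Identify the growth by your routine procedure, including any sparse colony type that looks different from the rest.

4. Record the count in your bench notes. One colony from 10 µL represents 100 colony-forming units (CFU) per mL, so sixty colonies correspond to 6,000 CFU per mL of the liquid plated. Calculate this for each plate separately.

5. Note that the fragment was frozen, thawed and ground by hand for 15 seconds, so that later users of the registry know how it was handled.

You do not need a matching urine culture to make the entry. A match would support the isolate, but a different urine result would not establish contamination. Nor would a negative second fragment cancel the growth from the first.

Provided the blank stays clear, report the stone as culture-positive without further processing.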